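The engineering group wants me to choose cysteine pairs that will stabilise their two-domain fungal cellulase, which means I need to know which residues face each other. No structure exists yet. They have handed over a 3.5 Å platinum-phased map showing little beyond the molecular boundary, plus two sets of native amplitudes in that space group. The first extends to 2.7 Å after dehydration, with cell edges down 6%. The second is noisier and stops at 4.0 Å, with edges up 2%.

Crystals can only be averaged where their density matches, and drying can bend a molecule beyond what one operator describes. That makes the 4.0 Å set my first partner, noise notwithstanding. I'll draw a rough mask and let the operator refine from near identity. Afterwards, each domain's improved density becomes its own molecular-replacement probe for the 2.7 Å crystal, where I can hope to see side chains. Bending is only a suspicion, so I'll compare the two placements to check. I won't pick cysteines until both domains are built and Rfree supports them.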